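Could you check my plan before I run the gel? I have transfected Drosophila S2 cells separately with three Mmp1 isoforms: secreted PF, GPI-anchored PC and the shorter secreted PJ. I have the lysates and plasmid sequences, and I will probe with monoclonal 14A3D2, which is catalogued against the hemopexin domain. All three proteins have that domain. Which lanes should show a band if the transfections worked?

Expect bands for PF and PC, but none for PJ, even if it is well expressed. The catalogue description misleads because the immunogen continues past the hemopexin domain into an alternatively spliced tail.

Translate your inserts and align each against the entire immunogen. PF contains all of it. PC shares about 30 residues beyond the domain that PJ lacks, so the epitope probably lies there, although confirmation requires a deletion or peptide competition. To check your PJ transfection, use a tag or an antibody known to bind a region common to all three.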